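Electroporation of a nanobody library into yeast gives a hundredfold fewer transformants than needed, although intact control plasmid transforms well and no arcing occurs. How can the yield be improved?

Assuming the library is assembled by gap repair, the likeliest problem is the DNA or its recombination, since intact plasmid needs no assembly. Using one batch of cells, compare cut vector alone, cut vector plus library, cut vector plus a known good insert, and intact plasmid. If only the good insert greatly increases the count, remake the library PCR. If neither does, suspect the overlaps or backbone.

Work through these in order:

1. Check the overlaps. Each insert end should share about 40 to 50 bases with the vector as it is actually cut. Extend short overlaps by PCR, and digest the vector completely, ideally at two or three sites within the stuffer.

2. Use enough DNA. A good starting point is 4 µg of vector and 12 µg of insert per 400 µL of cells. Measure it by fluorescence, and pool many PCRs at modest cycle numbers to preserve diversity.

3. Keep the DNA undamaged and clean. Avoid UV during gel extraction, then ethanol precipitate and dissolve it in a small volume of water. Spiking intact plasmid into the preparation will reveal inhibitors.

4. Make sure the cells perform at library scale, since a nanogram control can hide limited capacity. Harvest at an OD600 of about 1.5, condition in 0.1 M lithium acetate and 10 mM DTT for 30 minutes at 30°C, and wash into cold 1 M sorbitol with 1 mM calcium chloride. Use them fresh.

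5. Pulse in a 2 mm cuvette at 2.5 kV, 25 µF and 200 ohms, expecting about 3 to 4.5 ms. Recover immediately in equal parts YPD and 1 M sorbitol for an hour at 30°C.

Expect roughly 10 to 100 million transformants per cuvette once optimized, counting dilutions plated before outgrowth. Pool ten or more cuvettes to close any remaining gap. If recombination stays poor, assemble the library in E. coli and transform intact plasmid, checking diversity by sequencing.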